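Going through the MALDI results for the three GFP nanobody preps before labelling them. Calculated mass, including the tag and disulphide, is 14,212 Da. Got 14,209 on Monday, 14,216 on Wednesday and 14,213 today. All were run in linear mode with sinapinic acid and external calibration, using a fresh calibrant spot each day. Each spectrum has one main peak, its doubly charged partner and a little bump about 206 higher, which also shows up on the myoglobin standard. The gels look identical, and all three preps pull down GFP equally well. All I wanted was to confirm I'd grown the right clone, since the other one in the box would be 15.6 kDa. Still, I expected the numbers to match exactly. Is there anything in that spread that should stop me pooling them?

No, go ahead and pool them. Your readings are 3 Da below, 4 Da above and 1 Da above the calculated mass, all within 0.03%. That's normal for externally calibrated linear MALDI, where small differences in crystal height and spot position shift the result even with fresh calibrant. The other clone would be about 1,400 Da heavier, so you've grown the right one. The bump at +206 is the usual sinapinic acid adduct, which is why myoglobin has it too.

Keep a little of the unlabelled pool to spot beside the labelled material, so you can read the mass shift directly and estimate how many labels have gone on.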